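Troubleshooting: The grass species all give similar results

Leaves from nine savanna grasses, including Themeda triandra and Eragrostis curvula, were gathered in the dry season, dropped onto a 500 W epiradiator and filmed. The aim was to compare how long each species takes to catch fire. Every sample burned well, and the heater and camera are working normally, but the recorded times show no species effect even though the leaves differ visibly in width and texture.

Replay a few recordings. If the flame appears as the leaves land, the likely cause is excessive heating. Thin blades in contact with the disc can ignite as fast as you can put them down, leaving no delay to compare. A faster camera or more replicates is unlikely to cure this.

1. Take the leaves off the hot surface by mounting a 2-mm wire mesh about 1 cm above it. This is the essential correction.
2. Put a thermocouple at the unloaded mesh and aim for 370–400 °C, with air moving vertically at a constant 0.1 m/s.
3. Cut leaves to 2 cm and weigh out 0.2 g. Lighter loads may never flame, while heavier ones bring in pile height.
4. Check both ends of your range. The driest, finest leaves should take clearly longer than placement, and the wettest, coarsest should still ignite. Move the mesh up for immediate ignition or down for smouldering, then clamp it.
5. Record at 25 frames per second, count from placement to first flame, and multiply by 0.04 s. Delays should be around 1–4 s.
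6. Split each plant's leaves. Burn one part fresh, after no more than 48 hours in a sealed bag, and the other after at least 48 hours at 70 °C. Calculate moisture as (fresh mass − dry mass)/dry mass and its effect as fresh delay minus dry delay.
7. Choose the number of plants from the scatter in your preliminary runs, and confirm that the final times are not bunched near the shortest you can measure.

This remedy rests on limited evidence, so verify it by burning spare leaves in both positions. Thick or moist leaves may be measurable on the disc itself. Compare with published times only if position, temperature and ignition source match, and use whole-plant burns to learn how long or how fast a tussock burns.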